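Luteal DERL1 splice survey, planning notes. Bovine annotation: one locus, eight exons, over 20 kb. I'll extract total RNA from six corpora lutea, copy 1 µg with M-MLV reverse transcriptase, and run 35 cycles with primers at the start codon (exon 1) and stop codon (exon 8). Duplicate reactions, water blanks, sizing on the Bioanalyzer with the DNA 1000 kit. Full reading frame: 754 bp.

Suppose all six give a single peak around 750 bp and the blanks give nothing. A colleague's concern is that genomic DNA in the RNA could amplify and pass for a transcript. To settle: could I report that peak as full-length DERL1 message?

Yes, the peak can be reported as DERL1 message spanning the full reading frame.

Genomic DNA may well be present in the RNA, but it cannot give this product from this locus. The primers sit in exons 1 and 8, so a genomic amplicon would include all seven introns and run to roughly 20 kb. A PCR set up for 754 bp will not copy that distance, and such a product would be nowhere near 750 bp anyway. To mimic the transcript, the DNA would need an intronless copy carrying both primer sites, such as a processed pseudogene, and the annotation shows only the one locus.

The clean blanks argue against amplicon contamination of the reagents, and a reading around 750 bp matches 754 bp within the sizing accuracy of the DNA 1000 kit.

Wording for the report: "All six corpora lutea gave a single RT-PCR product of the size expected for the full-length DERL1 coding sequence. No additional splice forms were detected with primers in exons 1 and 8."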